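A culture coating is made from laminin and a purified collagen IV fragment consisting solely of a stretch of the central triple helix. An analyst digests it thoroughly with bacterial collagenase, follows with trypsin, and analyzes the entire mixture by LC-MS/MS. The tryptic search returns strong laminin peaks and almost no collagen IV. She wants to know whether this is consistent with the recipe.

A protein's area is the sum of its identified peptide areas, so collagen IV area is approximately helix area plus NC1 end-domain area. Collagenase largely removes the first term by making fragments that tryptic searches miss. In whole digests of native membranes, the resistant NC1 domains probably keep the second term large, which makes predicting weak collagen IV a mistake. This ingredient contains only helix, so the second term is zero and the sum should be small. She can accept the weak signal as consistent with the recipe, although it cannot establish how much fragment was added.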